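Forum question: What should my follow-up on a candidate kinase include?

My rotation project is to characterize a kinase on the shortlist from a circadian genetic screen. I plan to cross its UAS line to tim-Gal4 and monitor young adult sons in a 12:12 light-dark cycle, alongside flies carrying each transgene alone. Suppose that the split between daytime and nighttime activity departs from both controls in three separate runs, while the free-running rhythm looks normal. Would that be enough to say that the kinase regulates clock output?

Best answer: Driving an ordinary reporter with tim-Gal4 is enough to alter that split in young adult male flies, while leaving free-running period and rhythm strength detectably no different. Both lacZ and luciferase do it. The pattern you describe could therefore arise with a protein that has no role in clock output. Single-transgene flies cannot expose this, since they produce nothing under Gal4 control, and three runs would simply repeat the confound three times.

Put unrelated proteins into your very first run. Besides your current genotypes, raise tim-Gal4 > lacZ, UAS-lacZ alone, tim-Gal4 > luciferase and UAS-luciferase alone. Bring the stocks onto a common background as far as you can, and monitor the whole set at the same time.

Score each animal as (D − N)/(D + N), using its mean activity over the 12 light hours for D and over the 12 dark hours for N. Work out the kinase line's departure from its two parental controls, then do likewise for each reporter. Finally, test the kinase's departure against the reporters' departures. Showing that each driven line differs from its own parents does not make that comparison for you.

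Follow-up from the asker: Is this sure to work? Will I get a clean phenotype, especially if I backcross everything?

Reply: You can rely on the reporters to expose an artifact that the parental controls miss. They do not remove it, so expect it to remain in your data. Matching backgrounds is part of the design, but I cannot promise that it will abolish the shift. Background is just one possible cause, along with extra mini-white copies or disturbed protein homeostasis in clock cells.

Set up all seven genotypes. If the kinase clearly stands apart from both reporters, credit it with that difference, and if it looks like them, leave the clock-output claim out of your rotation report.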